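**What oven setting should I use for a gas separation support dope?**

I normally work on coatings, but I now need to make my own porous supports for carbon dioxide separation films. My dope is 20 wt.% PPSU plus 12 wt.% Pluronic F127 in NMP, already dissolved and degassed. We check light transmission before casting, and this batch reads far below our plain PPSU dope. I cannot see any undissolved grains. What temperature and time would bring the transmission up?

**Best answer**

Parking a hazy dope in the oven is standard practice, but it only helps when heat improves solubility. Yours becomes less miscible as it gets hotter. At those proportions it is already two liquid phases at 20 °C and stays that way until the NMP boils. The droplets scatter light, hence your low reading.

Stir in any visible layers, cap the bottle tightly, and put it in a lab freezer at around −16 °C. Don't worry if it gels. Overnight is a reasonable guess, since the minimum time hasn't been pinned down. Then leave it capped on the bench until it reaches 20–25 °C, and **let it get no warmer than that**.

Measure transmission again, making sure the sample holder isn't warm. If the dope is clear and pours without lumps, cast your supports straight away on unheated glass. Otherwise, give it longer in the freezer.

You are relying on the phases being slow to separate again, so don't assume it will keep. Rereading a spare sample through the day will show how long you have.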